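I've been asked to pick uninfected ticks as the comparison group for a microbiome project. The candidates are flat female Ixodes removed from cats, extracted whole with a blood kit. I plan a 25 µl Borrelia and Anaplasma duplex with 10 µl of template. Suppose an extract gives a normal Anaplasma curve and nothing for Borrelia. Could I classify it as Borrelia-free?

That label would rest on an absent signal in a well rich in extract. Whatever purifies alongside DNA can obstruct its detection, as when inhibitors from cat faeces conceal parasites from PCR. Here, infected ticks would slip into my comparison group and blur any difference.

The Anaplasma curve can't reassure me. Extracts of ticks that have attached, however flat, can shut down one target entirely while the other amplifies. Experience differs among labs, so I need my own check.

I'll spike both targets into 40–50 negative extracts at 2, 5 and 10 µl, include a spike-only control, and tally failures per target. If 2 µl gives none, I'll retest every candidate in duplicate at that volume before classifying it.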